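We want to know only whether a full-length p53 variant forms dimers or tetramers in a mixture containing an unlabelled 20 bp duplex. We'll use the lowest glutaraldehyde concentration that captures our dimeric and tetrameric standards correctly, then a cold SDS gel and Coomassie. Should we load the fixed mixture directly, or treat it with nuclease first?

Most people would worry about crosslinking creating false oligomers, but your calibration against standards covers that.

Less obviously, direct loading seems to count on a harsh step erasing something, and features often persist through such steps. Lactate sensors in fly brains, for instance, still report differences after fixation has killed the tissue. Here, a short duplex can remain with mildly fixed p53 despite SDS, so your bands may well contain DNA.

To mislead you, however, that cargo would have to make one oligomer resemble the other. Each duplex adds about 12 kDa, whereas two extra p53 subunits add roughly 100 kDa on a gel. A dimer carrying DNA will still run far ahead of a tetramer, and you aren't asking which bands are occupied.

Load directly. Fix for 20 minutes, add SDS sample buffer, run beside your standards, and read the oligomeric state from the stain.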